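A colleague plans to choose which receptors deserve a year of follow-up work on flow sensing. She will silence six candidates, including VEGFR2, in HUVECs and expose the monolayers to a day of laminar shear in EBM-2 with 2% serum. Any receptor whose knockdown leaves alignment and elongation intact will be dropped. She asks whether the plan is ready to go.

Run every knockdown and its control in M199 as well, at the same serum level and shear, before dropping anything. Silencing VEGFR2 suppresses HUVEC alignment and elongation in M199 but leaves both intact in EBM-2, so this plan would discard it. The basal medium causes that difference, by an unknown mechanism. Tie-2 knockdown shows in either medium, so she cannot assume that all her candidates follow one pattern. She should test whether each knockdown effect differs between media, keep receptors that matter in either, and pursue each where its effect appears.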